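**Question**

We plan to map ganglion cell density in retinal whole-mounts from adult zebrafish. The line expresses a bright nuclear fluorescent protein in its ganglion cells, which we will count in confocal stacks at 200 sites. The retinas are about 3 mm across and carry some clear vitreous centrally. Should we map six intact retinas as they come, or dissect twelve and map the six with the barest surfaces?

**Model answer**

An uneven coat over the objects being counted invites caution, because a label applied from outside may fail to reach them, making the most heavily coated regions seem emptiest. This is the danger with cresyl violet in fish with thick vitreous. Remnants along the meridian weaken the stain, and probably make a continuous streak appear patchy and too low.

That error needs a label that has to travel inward. These cells manufacture their own, so it is already in their nuclei, and only light must cross the transparent gel. Selecting bare retinas would cost twice the tissue to solve a problem that is absent.

Map the six as they come. Mount them ganglion side up, count through the depth of the cell layer, aim for a coefficient of error below 0.1, and resample the peak on a finer grid.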